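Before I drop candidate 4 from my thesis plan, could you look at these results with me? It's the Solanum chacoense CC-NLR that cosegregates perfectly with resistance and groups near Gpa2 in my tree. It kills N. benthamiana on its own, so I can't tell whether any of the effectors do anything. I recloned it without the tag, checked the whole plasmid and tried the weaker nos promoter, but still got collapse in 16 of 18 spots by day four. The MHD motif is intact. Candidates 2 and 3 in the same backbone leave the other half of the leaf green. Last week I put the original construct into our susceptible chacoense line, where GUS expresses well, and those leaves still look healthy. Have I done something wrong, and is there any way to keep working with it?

Keep candidate 4. Nothing suggests a mistake: Gpa2 relatives generally signal through NRC helpers, and a foreign sensor can activate benthamiana's NRCs without effector, even from a weaker promoter. Your healthy chacoense leaves fit that explanation, provided the protein is made there.

- Move the effector screen into susceptible chacoense. Start at OD600 0.2 to 0.3 per strain and score on days three to five.
- Include candidate alone, each effector alone and a known cell death inducer. Test candidates 2 and 3 too, since linked genes also cosegregate.
- Death only with the combination indicates recognition. Check that this effector also triggers your resistant parent.
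- If nothing responds, blot the tagged protein. If it is present, the matching effector may be missing, so test resistance by complementing the susceptible line and inoculating it.
- Check the helper explanation in nrc2/3/4 knockout benthamiana. If death disappears, you can also screen there by co-delivering a chacoense NRC, trying NRC2 first. Donor helpers can misfire too, so confirm that it stays quiet with candidate 4 and supports a known sensor and effector pair.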